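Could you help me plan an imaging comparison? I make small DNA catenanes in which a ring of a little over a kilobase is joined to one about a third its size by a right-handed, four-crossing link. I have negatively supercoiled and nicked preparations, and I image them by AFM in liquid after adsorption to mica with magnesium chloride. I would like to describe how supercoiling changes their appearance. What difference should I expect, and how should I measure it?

Expect the nicked preparation to look more bunched. The familiar rule that supercoiling compacts DNA relies on plectonemes, and small circles lose most of those on Mg²⁺-treated mica.

1. Establish that loss in your buffer. Deposit supercoiled and nicked unlinked plasmids, and compare their self-crossings with the number expected in solution. Because ΔLk = ΔTw + Wr, a closed ring can trade writhe for twist and lie open while still underwound. Keep Mg²⁺ for well-separated crossings, or use Ni²⁺ when preserving writhe matters more.

2. Base your prediction on the link. Right-handed catenation gives the larger ring positive writhe. A nicked ring easily accommodates this as a loop encircled by its partner, drawing the crossings together, whereas negative supercoiling resists the loop. If few plectonemes survive in step 1, predict that supercoiled catenanes will be the more open population. Their openness is no evidence of relaxation.

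3. Classify every molecule, traceable or not. Count its crossing regions and the branches from each, since several crossings may merge. Report open, taut, bow-tie, clustered and unclassified fractions for each preparation.

4. Verify linkage separately on well-spread molecules. Scan at 0.5–1 nm per pixel and require contour lengths within about 7% of the expected values. Take height profiles along both duplexes at each crossing, and assign the one with the larger full width at half maximum as the overpass.

5. Grade each assignment as 1 − (smaller width / larger width). Treat scores below about 0.26 as doubtful, adjusting that cutoff with crossings labeled by hand. Errors compound, because accuracy p gives about pⁿ for n crossings. Check whether reversing the least certain crossing alters the link type.

Support for this reversal is limited to one geometry with Mg²⁺, and the explanation lacks independent confirmation. Let your own paired images decide, especially if you move to left-handed links, much larger rings or stickier surfaces.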